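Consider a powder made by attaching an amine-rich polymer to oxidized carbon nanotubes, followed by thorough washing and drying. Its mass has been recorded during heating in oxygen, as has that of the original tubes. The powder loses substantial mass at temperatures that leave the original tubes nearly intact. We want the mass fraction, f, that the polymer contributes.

The fractional loss is L = fp + (1 − f)t, where p and t are the fractions of polymer and tubes lost. Blank correction takes t from bare tubes, yet coated tubes apparently burn with their polymer. Thus t is unknown, and f can emerge two- to threefold too high.

Nitrogen content is independent of burning order. If each component keeps its composition, N_powder = fN_polymer + (1 − f)N_tubes. Measure all three by elemental analysis and solve:

f = (N_powder − N_tubes)/(N_polymer − N_tubes).

Evidence for early burning is indirect, so check whether L substantially exceeds f plus the blank's contribution.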